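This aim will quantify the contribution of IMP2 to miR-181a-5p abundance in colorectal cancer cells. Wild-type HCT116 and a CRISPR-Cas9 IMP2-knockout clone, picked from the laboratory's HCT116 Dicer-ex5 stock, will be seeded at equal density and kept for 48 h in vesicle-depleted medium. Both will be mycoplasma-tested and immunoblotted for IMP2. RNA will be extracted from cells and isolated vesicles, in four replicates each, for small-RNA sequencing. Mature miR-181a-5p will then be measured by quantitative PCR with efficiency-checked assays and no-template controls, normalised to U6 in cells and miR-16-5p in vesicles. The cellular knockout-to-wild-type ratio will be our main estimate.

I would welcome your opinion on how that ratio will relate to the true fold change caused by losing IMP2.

The ratio isolates IMP2 only if the two lines are otherwise comparable, so the origin of the knockout matters. HCT116 Dicer-ex5 carries an engineered disruption of DICER1 exon 5, in the helicase domain. It is a hypomorph that processes many precursor microRNAs poorly and has substantially lower levels of most mature microRNAs. A clone picked from that stock inherits the defect, whereas the wild-type comparator has intact Dicer.

Because miR-181a-5p is a canonical, Dicer-dependent microRNA, it should be reduced before IMP2 is touched. The exact loss needs measuring, but a rough expectation is twofold to severalfold, as large as or larger than a plausible IMP2 effect. U6 does not depend on Dicer, so normalisation preserves the whole deficit. If the effects multiply, a Dicer background retaining 30% of normal abundance would give a ratio of 0.3 with no IMP2 effect, or 0.15 with a true halving. The IMP2 blot and PCR controls would all look satisfactory. Vesicle results could even obscure the problem, since miR-16-5p also depends on Dicer.

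Clonal selection or off-target editing could also shift the microRNA. Such effects are plausible with a single clone, but they have no predictable direction and are likely to be smaller than a known defect in microRNA processing. Picking more clones from the same stock would simply reproduce the main bias.

The cellular ratio will therefore fall below the true IMP2 fold change, probably substantially. It will exaggerate a decrease, create one where none exists, or mask an increase. The knockout should be remade in wild-type HCT116 and compared with its own parent, ideally with IMP2 re-expression. The existing clone can be compared with parental Dicer-ex5 cells, but that estimates the contribution of IMP2 only in a Dicer-impaired background.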